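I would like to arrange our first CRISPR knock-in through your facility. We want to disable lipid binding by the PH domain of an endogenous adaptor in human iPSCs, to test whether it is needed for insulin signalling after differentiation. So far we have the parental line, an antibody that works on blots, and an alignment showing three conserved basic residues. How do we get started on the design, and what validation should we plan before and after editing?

Start by validating the mutation before we edit anything, because conserved basic residues may support folding or protein binding. Changing all three together could make a lost partner look like a lipid requirement. Map your three onto an AlphaFold model superimposed on a ligand-bound PH domain, looking for side chains that contact the phosphates around the β1 and β2 strands. Test single substitutions in the purified domain by thermal melt and liposome binding, including PIP3, PI(3,4)P2 and PI(4,5)P2. Test each by co-immunoprecipitation with candidate partners too, such as the insulin receptor, using both the isolated domain and full-length protein. Then check localisation of the tagged full-length protein, with and without insulin. Choose the smallest change that removes lipid binding while preserving stability and any partner binding. If these cannot be separated, the knock-in will only test whether the intact domain is needed.

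Meanwhile, confirm that your parental line has a normal karyotype, is free of mycoplasma and differentiates into cells that express the adaptor and respond to insulin. Sequence the target exon in that line, and send us the result with the transcript ID and intended cell type.

For editing, I would electroporate high-fidelity Cas9 ribonucleoprotein with a single-stranded donor of about 100 to 120 nucleotides. Test two or three guides cutting within ten bases of the codon, and include a silent change to prevent recutting. Base editing is gentler if it can make your substitution, while prime editing helps when no guide cuts close enough. Plan to screen about 100 clones, keeping three homozygous mutants and two or three unedited controls. Keep a knockout too, to show what complete loss looks like. Allow three to four months.

After editing, sequence the locus and check its copy number and flanking heterozygous SNPs, since deletions or loss of heterozygosity can masquerade as homozygous edits. Check likely off-target sites, pluripotency and genomic integrity, including 20q11.21 gain, before banking.

Finally, compare adaptor abundance, differentiation efficiency and receptor, AKT and ERK phosphorylation across three independent differentiations, using 0.1 to 100 nM insulin for ten minutes. Withdraw insulin for several hours beforehand, remembering that standard B-27, N-2 and ITS contain enough to mask the response. Reverting one mutant clone is the strongest confirmation that a phenotype comes from your edit.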